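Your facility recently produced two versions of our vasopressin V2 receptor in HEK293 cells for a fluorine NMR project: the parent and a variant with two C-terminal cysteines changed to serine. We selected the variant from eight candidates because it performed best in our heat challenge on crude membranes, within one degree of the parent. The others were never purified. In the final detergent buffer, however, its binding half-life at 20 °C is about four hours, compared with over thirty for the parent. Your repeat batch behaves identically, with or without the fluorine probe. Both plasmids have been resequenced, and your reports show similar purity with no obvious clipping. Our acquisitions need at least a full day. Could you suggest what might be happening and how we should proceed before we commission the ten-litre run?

The likeliest cause is lost palmitoylation, if the substituted residues are Cys341 and Cys342, though the serines themselves could contribute. These lipid anchors may matter much more in detergent than in the membranes you screened. Please hold the ten-litre run.

We suggest restoring both cysteines, then purifying that construct, the parent and every functional candidate at small scale, measuring binding over 48 hours at 20 °C in your NMR buffer. Include those that did worse in membranes, since rankings can reverse in detergent. Intact mass of the parent, before and after neutral hydroxylamine, would confirm acylation, and MS/MS would locate it.

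Palmitoylated cysteines cannot take up your probe, but check background labelling from unoccupied sites, and avoid DTT, which strips palmitate.

If background is unacceptable, try the present variant in nanodiscs, or LMNG/CHS with a stabilising ligand. Scale up once a labelled pilot retains about 80% binding after a day at NMR concentration.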